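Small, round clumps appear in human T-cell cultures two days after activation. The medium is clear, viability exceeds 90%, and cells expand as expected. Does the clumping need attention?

No, this is what healthy activated T cells look like. Activation increases the adhesiveness of LFA-1 and the expression of its ligand ICAM-1, so the cells gather into round clusters, often around the beads if you use them. With clear medium, viability above 90% and the expected expansion, the clumps are a sign that the stimulation worked.

Leave them alone between feeds. They usually grow over the next few days, then loosen as activation subsides. They only matter when you handle the culture:

- Before counting, staining or splitting, pipette gently five to ten times, since clusters cause undercounting and uneven sampling.
- If you use magnetic activation beads, disperse the clusters before putting the tube on the magnet, or attached cells will be lost with the beads.
- Growth usually accelerates from about day three, so count every day or two and dilute to around 0.5 to 1 million cells per mL with fresh medium and your usual cytokines.

A quick photograph now makes a handy reference for judging activation with future donors or reagent lots.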